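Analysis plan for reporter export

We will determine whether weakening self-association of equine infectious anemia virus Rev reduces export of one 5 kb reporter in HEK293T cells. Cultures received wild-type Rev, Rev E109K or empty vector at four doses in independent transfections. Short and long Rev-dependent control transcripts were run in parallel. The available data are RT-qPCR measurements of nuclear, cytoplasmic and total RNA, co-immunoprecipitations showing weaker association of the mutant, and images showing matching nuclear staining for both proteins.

The mutant here is E109K, and it occupies the nucleus just as wild type does. Export comparisons become misleading with unmodified L95D, which loses nuclear localization along with self-association and therefore fails even on tolerant transcripts. That cause is absent, so we will compare mutant and wild type directly, with no added localization signal.

For each transcript and dose, relative activity will be calculated from normalized cytoplasmic RNA as (mutant − empty vector) / (wild type − empty vector). We will report estimates and confidence intervals, treating independent transfections as replicates. Nuclear and total RNA will appear alongside, because loss of unexported RNA can make compartment ratios look deceptively mild.

A reporter deficit clearly larger than that of the short control will be read as support for dependence on multimerization. The long control will show whether the assay can detect such a deficit. Unchanged export will not establish that multimerization is dispensable, since E109K retains some self-association. Conclusions will be restricted to this reporter, as transcripts of other lengths may behave differently.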